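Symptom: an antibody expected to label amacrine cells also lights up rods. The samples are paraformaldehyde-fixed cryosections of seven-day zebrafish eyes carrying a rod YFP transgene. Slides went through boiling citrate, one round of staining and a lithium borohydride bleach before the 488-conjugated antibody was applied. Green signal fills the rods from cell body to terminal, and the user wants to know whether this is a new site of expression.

**Likely cause:** Unlike GFP, YFP can come through citrate boiling still fluorescent, and it also tolerates borohydride. It may explain everything seen in the rods.

**Check:** Quenching results vary among laboratories, so view an unstained slide from your line before and after both treatments, at the staining exposure. A treated non-transgenic sibling defines background.

**Remedy:** Unless the rods reach background, keep green for YFP in all rounds. Repeat the stain in far-red or on non-transgenic siblings, and claim rod expression only if labelling appears there and is absent when you omit the primary.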